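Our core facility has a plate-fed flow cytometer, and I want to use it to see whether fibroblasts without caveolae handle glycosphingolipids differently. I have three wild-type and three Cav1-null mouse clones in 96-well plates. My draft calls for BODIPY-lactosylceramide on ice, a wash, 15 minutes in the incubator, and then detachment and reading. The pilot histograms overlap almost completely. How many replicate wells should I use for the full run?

Change the exposure before adding wells. Overlap at 15 minutes is expected on any instrument, because caveolae contribute slowly and other routes probably carry most early uptake. The extra retention in null cells develops during hours of oversupply.

1. Give each clone 5 µM albumin-complexed probe for 3 hours at 37 °C, without removing it. Extending the chase after your cold pulse would not supply this load.
2. Wash and incubate in probe-free medium for 1 hour at 37 °C.
3. Detach, gate on live single cells, and subtract each clone's unstained median from its stained median. Compare genotypes with clones as the replicates.
4. Include ice-only and 15-minute wells. Agreement there argues against unequal labeling or early trafficking.
5. Image parallel loaded wells live with 20 nM LysoTracker Deep Red, since cytometry cannot locate the lipid.

Look for greater retention and bright lysosomal puncta in the nulls. Not every lab finds the same thing, so verify it on one plate, ideally with caveolin 1 restored, before scaling up. This readout does not give an initial uptake rate.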